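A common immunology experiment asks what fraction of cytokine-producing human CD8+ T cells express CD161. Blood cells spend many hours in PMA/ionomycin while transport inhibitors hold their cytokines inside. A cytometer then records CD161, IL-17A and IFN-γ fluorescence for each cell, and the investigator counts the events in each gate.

Suppose N cells make a cytokine, and M of them contain CD161. The desired fraction is M/N.

An antibody applied to intact cells reaches only their surface. Strong stimulation removes much of the CD161 there, apparently by internalization. If a proportion s of the M cells remains above the gate, the measured fraction is sM/N. The others still make cytokine and stay in the denominator, so the estimate is too low however many events are collected.

Protein that has moved inward can be reached by opening the membrane, provided its epitope survives. Clone DX12 can still bind after treatment with a Foxp3 buffer set. Therefore, stain viability, CD3 and CD8, then fix, permeabilize and block Fc receptors. Add DX12 with the cytokine antibodies in permeabilization buffer for 30 minutes at 4°C, and wash twice. Divide CD161+ producers by all producers, and label this combined surface and intracellular CD161.

Complete recovery is unproven. Check whether the ratio of stimulated to unstimulated CD161+ frequency lies closer to one than it does with surface staining.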